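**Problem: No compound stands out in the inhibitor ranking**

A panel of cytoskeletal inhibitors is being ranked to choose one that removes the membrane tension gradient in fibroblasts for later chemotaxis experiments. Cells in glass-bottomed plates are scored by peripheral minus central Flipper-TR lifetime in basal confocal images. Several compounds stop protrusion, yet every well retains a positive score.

**Likely cause:** The score includes a 1–2 µm high-lifetime rim that survives actin arrest. It probably comes from free membrane, which reads about 0.25 ns above glass-adhered membrane, and it can make effective compounds look incomplete.

**Remedy:** Rank by the slope of lifetime against distance from the front edge, fitted from about 3 to 10 µm in every well. An effective compound flattens this stretch while leaving the rim. The window is provisional, so verify that starting 1 µm deeper barely alters the slopes before choosing a compound.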